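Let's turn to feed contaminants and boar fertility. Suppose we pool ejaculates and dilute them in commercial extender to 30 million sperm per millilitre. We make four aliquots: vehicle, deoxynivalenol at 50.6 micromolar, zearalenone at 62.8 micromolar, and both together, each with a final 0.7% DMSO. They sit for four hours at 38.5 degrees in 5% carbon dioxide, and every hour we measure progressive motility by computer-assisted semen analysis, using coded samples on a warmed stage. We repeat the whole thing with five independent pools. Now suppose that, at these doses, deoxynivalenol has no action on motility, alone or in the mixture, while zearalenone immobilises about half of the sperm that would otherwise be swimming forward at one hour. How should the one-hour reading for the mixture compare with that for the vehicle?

What separates the mixture from the vehicle, apart from the two compounds? Solvent would be my first suspect, since combining stocks can double it, but every aliquot has a final 0.7% DMSO. They also share the same pool, extender, temperature and gas. Any decline from warming, pH drift or the solvent itself is therefore already in the one-hour vehicle reading. DMSO could conceivably sensitise sperm to zearalenone, but the stated halving applies under these conditions, so it would already include that effect.

Next I wonder whether the measurement errors really cancel. Boar sperm can agglutinate or stick to glass during warm incubation, and the software may exclude clumps or mistake immotile heads for debris. If it preferentially lost immobilised sperm, the mixture would look better than it is. To hide the effect, though, it would have to miss most of the newly immotile cells. For example, starting from 70% progressive, a true fall to 35% would still read about 39% if one in ten of all cells, all of them immotile, went uncounted. At 30 million per millilitre, with ordinary detection settings, I'd expect only a modest bias, and a large one would show up as fewer cells counted per field.

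Could the vehicle have declined so far that there is little left to halve? That might matter by four hours, but reasonable-quality extended semen should retain plenty of progressive motility at one hour.

Since deoxynivalenol contributes nothing, either alone or in combination, I expect the mixture's progressive motility at one hour to be about half that of the vehicle at the same time, and about equal to that with zearalenone alone. This is a proportional reduction, so a vehicle reading of 60% would correspond to roughly 30% in the mixture.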